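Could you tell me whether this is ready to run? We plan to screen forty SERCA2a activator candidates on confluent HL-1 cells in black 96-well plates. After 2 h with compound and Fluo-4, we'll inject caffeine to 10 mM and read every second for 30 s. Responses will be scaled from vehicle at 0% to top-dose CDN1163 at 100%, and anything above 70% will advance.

Your pass mark depends entirely on the size of one control's response. Whenever a control influences the readout through an additional process, that contribution gets built into the bar, and candidates are asked to match something you never wanted from them.

You want greater store loading, which appears as a taller caffeine peak. CDN1163 gives a taller peak, but after 2 h in HL-1 cells it also delays calcium clearance, taking half-decay from around 3 s to around 50 s as the dose climbs. Reduced Na⁺/Ca²⁺ exchange is a possible explanation. Other activators leave half-decay at 3–5 s. Lingering calcium inflates area and late fluorescence, and perhaps the peak, so a clean compound could miss your 70% line. Your recording could also end before the control has fallen halfway.

Make these changes first. Pilot the top CDN1163 dose to see how slow it is with your dye, allowing two to three minutes after a 10 s baseline. Score each well as 100 × ΔF / mean same-plate vehicle ΔF, where ΔF is peak minus baseline. Around 150% can be a useful effect. Extract half-decay from every well and mark those above twice vehicle as confounded, adjusting this unvalidated limit to your replicates. Keep a CDN1163 dilution series solely to confirm responsiveness, and advance compounds that raise the peak while clearing normally.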